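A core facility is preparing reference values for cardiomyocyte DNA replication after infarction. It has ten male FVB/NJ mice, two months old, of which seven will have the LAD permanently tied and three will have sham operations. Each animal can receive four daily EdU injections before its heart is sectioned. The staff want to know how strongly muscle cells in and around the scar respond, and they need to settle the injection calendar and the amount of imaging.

Let r(t) be the fraction of cardiomyocyte nuclei replicating on day t. Because EdU disappears quickly, each injection samples approximately that fraction. For rare events, four doses beginning on day d label

L ≈ r(d) + r(d+1) + r(d+2) + r(d+3).

Later days contribute nothing to this sum, so neither a delayed harvest nor extra imaging can rescue a badly placed window.

The wound is busiest in week one, but that activity belongs to interstitial cells. For myocytes in these mice, r peaks late in week two, and an early L is smaller by roughly tenfold or more. Hence d = 12: inject 200 µg intraperitoneally on days 12, 13, 14 and 15, and take the hearts on day 17.

Even then, L is only around 0.005 at the border and 0.02 within the infarct. Three requirements follow.

First, a few misassigned interstitial nuclei could rival the true signal. Cytoplasmic stains allow that mistake, so identify nuclei by Tnnt2 intronic RNAscope, ideally using 20 probe pairs, and develop EdU afterward.

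Second, L depends on position. Sample five planes 500 µm apart from the ligature downward, retaining surviving myocytes inside the scar. For each zone, compute 100k/N, where N counts probe-positive nuclei and k counts those also containing EdU.

Third, rare counts are approximately Poisson, giving relative error √k/k = 1/√k. An error of 20% requires k = 25, so N = 25/L. Allow about 5,500 border or 1,300 infarct nuclei, and average across animals as replicates.

As checks, sham and remote myocytes should give L near zero, while labeled interstitial cells demonstrate delivery. Nothing here implies division. Evidence of mitosis requires phospho-histone H3 with condensed chromosomes.

The shape of r is only loosely known. To verify it, or to adapt to another model, vary d across three weeks while keeping dose and harvest delay unchanged.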